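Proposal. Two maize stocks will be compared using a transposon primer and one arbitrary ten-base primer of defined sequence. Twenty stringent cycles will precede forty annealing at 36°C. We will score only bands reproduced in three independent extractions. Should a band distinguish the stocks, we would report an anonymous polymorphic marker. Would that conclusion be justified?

Review. Variable DNA quality is the familiar objection, but the independent extractions answer it.

Pairing a specific primer with an indiscriminate one might seem to justify a stronger claim. After linear enrichment, a highly degenerate walker given only one to three permissive cycles yields bands that can be read as junctions. The likely reason is that a rare event seldom happens twice on the same molecule, as background requires.

That protection depends on keeping arbitrary priming rare. Here a single sequence at full concentration has forty permissive cycles, which are standard conditions for random amplified fingerprinting. Fragments with that primer at both ends amplify readily, so a band need have no connection with the transposon. The proposed reading is correct. Score the reproducible differences and report them as anonymous markers.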